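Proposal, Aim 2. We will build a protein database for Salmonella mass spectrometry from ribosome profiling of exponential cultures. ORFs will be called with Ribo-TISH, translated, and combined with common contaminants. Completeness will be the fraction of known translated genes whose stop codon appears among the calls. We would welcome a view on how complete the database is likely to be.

Review. Completeness is judged here at one endpoint, although the product needs entire sequences. A test of one end passes any remnant that includes that end. On bacterial data, Ribo-TISH mostly reports short fragments within genes, and every in-frame fragment has its parent's stop. Expect a respectable score for a database that lacks much of each protein, leaving real peptides unidentified. The fraction recovered at nearly full length could be roughly tenfold lower.

A shared stop does not show that a gene was recovered. Please also require a single same-strand call to cover at least 70% of the gene, and the gene to cover 70% of that call. Report reciprocal overlaps of 1% and 90% alongside it. If the score falls steeply, inspect the genes that pass only at 1% for truncation before building the database.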